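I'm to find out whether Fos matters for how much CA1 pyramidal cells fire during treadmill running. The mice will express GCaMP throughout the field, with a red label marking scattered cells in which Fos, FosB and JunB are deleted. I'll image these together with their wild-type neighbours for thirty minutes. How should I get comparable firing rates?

Differences in running speed are the obvious worry, but both groups are recorded simultaneously in the same mouse.

More serious is that I'm comparing two kinds of cell through a proxy. If one kind yields less signal per event, it will seem to have fewer events. That is a real concern with Fos reporters: in slices, induced CA1 cells give smaller calcium transients per spike than non-induced ones, so shared inference settings probably undercount their firing.

That bias requires unequal signal per spike, though, and my red label marks a deletion. Cells lacking these three genes give about the same calcium signal per spike as wild-type cells. I'll extract ΔF/F identically, apply one set of spike-inference settings, and compare genotypes within each mouse.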